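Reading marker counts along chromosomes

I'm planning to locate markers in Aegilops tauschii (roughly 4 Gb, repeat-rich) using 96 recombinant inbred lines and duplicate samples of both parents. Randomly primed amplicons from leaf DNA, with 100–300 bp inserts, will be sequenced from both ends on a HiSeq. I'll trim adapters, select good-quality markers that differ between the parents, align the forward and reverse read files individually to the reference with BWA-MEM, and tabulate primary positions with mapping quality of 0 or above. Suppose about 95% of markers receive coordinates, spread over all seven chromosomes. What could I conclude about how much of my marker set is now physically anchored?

Your randomly primed fragments sample a genome that is roughly 80% or more repetitive, so many will come from sequences with close copies elsewhere. Selecting good-quality, polymorphic markers doesn't ensure that they are unique. When a read fits several places equally well, BWA-MEM still reports one primary position, chosen essentially arbitrarily, with mapping quality 0. Your threshold of 0 or above keeps all of these. Arbitrary placements would also scatter over all seven chromosomes, so that spread offers no reassurance.

Aligning the two files separately also discards the chance for a unique read to place its ambiguous mate. The ends of one 100–300 bp fragment can then land on different chromosomes, and nothing in your table flags the conflict. Many repeat copies have diverged enough to be distinguished, so plenty of positions will be right, but with reads this short the ambiguous share could easily be substantial. Its actual size has to come from your alignments.

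You could conclude that about 95% of markers align somewhere in the reference, while the anchored fraction remains unknown and is probably considerably lower. Realign the reads as pairs, merging overlapping ones where appropriate, and require mapping quality of about 30 or more, with mates correctly oriented at a plausible distance. Then use your 96 lines to check that each marker cosegregates with its physical neighbours. Report the fraction passing those checks as anchored, and list the rest as ambiguous or only genetically mapped.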